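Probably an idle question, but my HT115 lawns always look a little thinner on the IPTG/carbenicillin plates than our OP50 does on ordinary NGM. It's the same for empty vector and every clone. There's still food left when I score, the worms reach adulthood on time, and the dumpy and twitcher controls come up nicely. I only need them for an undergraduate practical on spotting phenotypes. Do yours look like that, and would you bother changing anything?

That's normal for HT115, and I wouldn't change anything. It commonly makes a thinner lawn on RNAi plates than OP50 does on plain NGM, since it's a different strain growing under antibiotic selection while IPTG drives it to make RNA. Empty vector is transcribed too, so it looks just as thin. With food left over, normal development and clear dumpy and twitcher phenotypes, your plates are doing their job, and a thin lawn makes the worms easier for students to see.

A few things may help on the day:

- If students are likely to overload the plates, or you need to keep them longer, spin down the culture and seed it about five times more concentrated so that the food lasts.
- Use empty vector as the normal comparison, so that students judge every phenotype on the same kind of lawn.
- Keep a spare plate of each clone, since beginners tend to gouge agar and leave lids off.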